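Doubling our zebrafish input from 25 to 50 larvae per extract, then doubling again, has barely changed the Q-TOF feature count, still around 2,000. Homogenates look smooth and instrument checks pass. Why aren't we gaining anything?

Most likely coverage has already plateaued at 25 larvae, and extra material may just add suppression. On a sensitive Q-TOF, even one 4 to 5 dpf larva can give about as many quality-filtered features as a pool. This varies between labs, so compare 1, 2, 10 and 25 larvae, each in 500 µL. If singles retain your metabolites and precision, use them, since pooling blends different phenotypes.

To find what's limiting, run your largest extract neat and diluted 2-, 4- and 8-fold, with constant internal standard, and compare raw peak areas.

1. If the standard recovers on dilution while metabolites barely fall, it's suppression. Use fewer larvae and, if it persists, remove yolk lipids with a biphasic extraction.
2. If areas scale, but the 4-fold dilution falls below a 25-larva extract, extraction or redissolving is limiting. Scale up solvent, using at least 20 µL per larva for extraction.
3. If areas track input but counts don't, check peak-picking limits and subtract blanks, since background may dominate.

Around 2,000 reproducible, blank-filtered features is respectable. For more, add the other polarity or a complementary column.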